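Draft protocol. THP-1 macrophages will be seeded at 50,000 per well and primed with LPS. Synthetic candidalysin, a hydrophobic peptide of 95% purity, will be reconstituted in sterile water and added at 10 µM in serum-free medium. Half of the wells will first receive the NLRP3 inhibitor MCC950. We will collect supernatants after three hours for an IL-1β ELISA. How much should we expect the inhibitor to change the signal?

Comments. The draft assumes that adding water to an oily substance gives a solution. When it gives a suspension, cells meet less free substance than was calculated, along with solid matter that can provoke them by a separate route.

Here the solid would be peptide particles of 2–10 µm, which can make up much of a water stock. MCC950 may therefore cut IL-1β substantially, probably because engulfed particles activate NLRP3, whereas the response to DMSO-prepared peptide can be unaffected. You could credit the peptide with the particles' pathway, and underestimate its cytotoxic potency about tenfold. Findings vary between labs, so revise the protocol to test this in your cells.

1. Dissolve fresh powder in neat DMSO at 1 mM. Adding up to 10% DMSO to a water stock won't reliably rescue it.
2. Pilot 0.1–10 µM, measuring IL-1β and LDH, with a tolerated 1% DMSO in all wells. Pick a dose on the rising slope, probably 1 µM or less.
3. Examine both water and DMSO preparations at 200×, beside vehicle and a soluble peptide.
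4. Test both after one hour with 2 µM MCC950, using nigericin as the positive control. Treat inhibition confined to a particulate preparation as a likely artefact.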